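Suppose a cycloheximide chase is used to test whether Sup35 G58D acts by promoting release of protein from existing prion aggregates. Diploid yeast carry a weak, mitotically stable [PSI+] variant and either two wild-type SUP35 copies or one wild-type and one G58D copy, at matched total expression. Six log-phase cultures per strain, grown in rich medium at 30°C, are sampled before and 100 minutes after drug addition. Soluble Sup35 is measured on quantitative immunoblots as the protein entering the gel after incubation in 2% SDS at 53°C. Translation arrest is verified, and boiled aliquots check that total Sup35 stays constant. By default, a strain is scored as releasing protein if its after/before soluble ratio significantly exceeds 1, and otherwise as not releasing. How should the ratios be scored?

A cutoff of 1 assumes that soluble Sup35 would hold steady if nothing were released. That requires no new synthesis, no degradation and no movement of soluble protein into aggregates. Your arrest check covers the first, and the boiled aliquots cover the second. Nothing covers the third.

Cycloheximide stops translation, but existing aggregates can still recruit Sup35 that has already been made. A weak variant leaves a substantial soluble pool, and its mitotic stability means that conversion keeps pace with growth, with each doubling of the culture roughly doubling the aggregated protein. Since 100 minutes is about one generation, continued conversion could consume much of that pool once its supply is cut off. I would therefore expect the wild-type ratio to fall below 1.

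This changes what a flat result means. If, for illustration, wild type fell to 0.5 while the heterozygote stayed at 1.0, the default would score both as not releasing, although release could be exactly offsetting recapture in the heterozygote.

Would exceeding wild type then prove release? It would not by itself, because slower incorporation of G58D also leaves more protein soluble, and a larger starting pool can shrink proportionally less. However, slower incorporation alone cannot make the pool grow. With total protein constant, a rise above 1 requires protein to leave the SDS-resistant fraction.

So score the heterozygote against the measured wild-type ratio, comparing log ratios across the six cultures per strain and reporting the difference with its confidence interval. A ratio above both wild type and 1 supports enhanced net release, as defined by your SDS treatment. A ratio above wild type but not above 1 shows a shift towards the soluble state, consistent with either more release or less incorporation. If the strains do not differ, report no detectable G58D effect, but do not label either strain "not releasing" merely because it fails to exceed 1.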